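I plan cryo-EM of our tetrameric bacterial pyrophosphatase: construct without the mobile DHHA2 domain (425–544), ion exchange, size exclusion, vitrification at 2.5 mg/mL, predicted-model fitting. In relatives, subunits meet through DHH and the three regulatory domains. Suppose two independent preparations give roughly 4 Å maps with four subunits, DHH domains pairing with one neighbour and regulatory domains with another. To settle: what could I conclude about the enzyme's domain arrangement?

Let's start with what the map responds to: scattering from the parts of the protein that hold the same position across many particles. At roughly 4 Å we should see domain folds, helices and some bulky side chains. That is enough to place predicted domains and identify their neighbours, although individual side-chain contacts will be less certain.

Could removing DHHA2 have changed the assembly? For that to mislead us, DHHA2 would need to supply an important contact or prevent an alternative one. But it is mobile, and relatives assemble through DHH and the regulatory domains, all of which we have kept. If the deletion had broken the tetramer, we would expect later elution on size exclusion and dimers, monomers or irregular particles on the grid. Instead we get four subunits, matching the known stoichiometry and using the expected domains. A different tetramer that happened to satisfy both conditions is unlikely.

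Could something else draw the same picture? We might imagine two dimers meeting by chance at 2.5 mg/mL, or the predicted model suggesting contacts that are absent. Chance encounters would blur on averaging, and they would hardly give the same ordered interfaces in two preparations. Fitting a model afterwards cannot create density, and the domains are distinguishable at this resolution. If each subunit really had only one partner, we would see its DHH and regulatory regions both meeting that partner, which differs from what the maps show.

So we can conclude that the enzyme's core is a tetramer with crossed pairings: each subunit meets one neighbour through DHH and another through its regulatory domains, and these alternating contacts link all four into a closed assembly. This very likely represents the full-length enzyme's arrangement. The maps do not locate DHHA2 or show how it moves during catalysis and regulation.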